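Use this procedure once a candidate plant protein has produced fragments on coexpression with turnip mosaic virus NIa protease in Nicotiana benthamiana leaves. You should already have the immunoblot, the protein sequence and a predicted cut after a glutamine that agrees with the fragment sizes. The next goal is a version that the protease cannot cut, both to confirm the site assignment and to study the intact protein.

1. Write out P8 to P3′ with alanine replacing the P1 glutamine. This customary change can leave a site cleavable, probably because alanine makes a good P1′ for a neighboring cut.
2. Renumber for cuts one and two residues to either side. Flag registers having valine at P4 and alanine, serine, glycine or threonine at P1′, whatever occupies P1. An original P5 valine is the key warning, since it pairs with the new alanine one residue upstream. Asparagine at the shifted P6 or a basic shifted P2 adds suspicion.
3. When the upstream register is flagged, make both P2 and P1 alanine, which also replaces the shifted P1, and rescan. When nothing is flagged, keep the single change.
4. Tag both termini, because one product may barely accumulate.
5. Run wild type and both mutants with active and inactive protease. This design rule rests on one protein and an unmapped cut, so each substrate needs testing.
6. Score resistance by missing fragments, since full-length protein also survives partial cleavage.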